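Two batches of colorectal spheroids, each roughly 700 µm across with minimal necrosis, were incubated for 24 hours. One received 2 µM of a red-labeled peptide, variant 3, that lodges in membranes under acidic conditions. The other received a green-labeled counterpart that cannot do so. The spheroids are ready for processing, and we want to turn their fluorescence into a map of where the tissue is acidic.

Start with what remains after washing.

1. At depth d, the active peptide, pHLIP, gives intensity P(d) = A(d) + S(d), where A is adsorbed peptide and S is inserted peptide.

2. If inserted peptide is retained, S grows roughly as local free concentration × acid-dependent insertion rate × time. Considering concentration alone predicts a dim center. Yet insertion is slight near the surface and greater in the acidic interior, where even partial insertion adds up for 24 hours. This is the likely reason acidity outweighs limited penetration.

3. Add the terms. A makes the outer 50 µm moderately bright. Around 50-100 µm, A has fallen while S is still small, producing a trough. Farther in, S makes the core much brighter than the rim.

4. To capture that shape, wash, fix in 4% paraformaldehyde, and cut 5 µm cryosections through the equator, since off-center cuts can miss the core. Subtract background and average both batches in 20 µm depth bins.

5. The counterpart, K-pHLIP, reports adsorption alone. Its dye differs, so write A(d) = c × K(d), assuming both peptides adsorb with the same depth pattern.

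6. At the rim, S is approximately zero, giving c = P(rim)/K(rim). Substitution yields one reasonable correction:

   S(d) = P(d) − K(d) × P(rim)/K(rim).

7. Find the trough in your own profiles. Assign the acidic compartment where the probe rises beyond it and the control does not. Converting S into numerical pH requires independent calibration.

The expected shape rests on one colorectal line and may fail with brief labeling, other variants, or small or necrotic spheroids. Confirm that the core carries only the active peptide. If it is dim, vary incubation time to test delivery and spheroid size to test acidification.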